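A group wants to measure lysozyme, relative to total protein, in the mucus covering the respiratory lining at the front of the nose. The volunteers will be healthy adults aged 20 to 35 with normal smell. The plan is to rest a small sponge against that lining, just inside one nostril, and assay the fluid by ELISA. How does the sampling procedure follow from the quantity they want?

The mucus of interest lies on the respiratory lining at the front of the nose, where a sponge touches it directly. The procedure follows from that fact and from how a sample acquires its protein.

Any nasal sample is a mixture of the secretions that the collection picks up. Let L be the mass of lysozyme collected, P the total mass of protein and V the volume of fluid. The assays report L/V and P/V, and dividing one by the other gives L/P. Added liquid therefore cancels out, while protein from unwanted sources does not. A good collection is one whose protein comes mainly from the secretion under study.

That requirement causes trouble when the target is LCN15 from Bowman's glands in the olfactory mucosa. In younger adults with normal smell, even a sponge placed accurately in the olfactory cleft gives only about a tenth of the LCN15 per unit protein that a head-down saline lavage gives. Lavage is the right choice for that measurement.

Here, olfactory secretion is no part of the question. Saline run through the nose would mix in material from beyond the chosen patch, altering both L and P. The nostril sponge samples the intended surface, so the ordinary procedure applies.

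1. Place the same type of sponge at the same position in every volunteer, gently and for the same length of time.
2. Remove it and centrifuge it to recover the fluid.
3. Freeze the fluid promptly and store it at −80 °C.
4. Measure total protein, and measure lysozyme at a dilution that falls within the standard curve.
5. Correct each reading for its dilution, and divide the lysozyme concentration by the total protein concentration.

The resulting ratio describes the mucus that the group set out to study, so they should proceed with the nostril sponge as planned.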